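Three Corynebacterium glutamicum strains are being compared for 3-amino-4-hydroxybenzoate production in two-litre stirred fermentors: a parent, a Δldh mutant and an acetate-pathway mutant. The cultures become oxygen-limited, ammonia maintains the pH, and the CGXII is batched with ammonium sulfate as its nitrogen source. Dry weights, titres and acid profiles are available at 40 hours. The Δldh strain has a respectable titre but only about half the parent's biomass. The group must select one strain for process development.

Repeat the parent and Δldh cultures with and without 5 g/L filter-sterilised urea, and shortlist by product per biomass. Both recommendations follow from how the measurements arise.

Start with the controller. Near neutral pH, it supplies about one mole of ammonia per mole of lactate or acetate, and two per mole of succinate. Nitrogen weighs 14 g/mol, so for acid concentrations in mol/L:

N added (g/L) ≈ 14 × (lactate + acetate + 2 × succinate).

Deleting ldh can shrink this sum severalfold. Identical starting media therefore become different environments, and low biomass cannot simply be assigned to lost NAD+ regeneration. Urea supplies nitrogen regardless of acid output and can restore roughly parental growth. Its CO2 may also favour succinate formation, which consumes NADH, so an adequate ammonium balance cannot substitute for the experiment.

To isolate the urea effect, replicate each condition, retain the ammonium sulfate, and fix agitation, aeration and volume. Oxygen reads near zero whenever demand outstrips supply, whatever that supply is. Because urea hydrolysis can raise pH early, provide acid. Log ammonia delivery and measure residual ammonium, organic acids and amino acids. Where only a single mutant run is affordable, make it the one with urea.

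Next, write titre as P = X × (P/X), where X is dry biomass. If the medium is depressing X, ranking on P undervalues the strain. Calculate P/X at 40 hours for all three, while also inspecting P, since a small denominator flatters the ratio. A poor grower with almost no product need not advance.

Finally, P/X need not stay constant as X recovers, so expect the lead to shrink. Verify that growth and glucose uptake approach the parent's with a product advantage remaining. Then run candidate and parent in fed-batch in the same restored medium, selecting on titre, yield and volumetric productivity. Recheck succinate and acetate, which can increase.

The rescue rests on sparse evidence for Δldh alone. Its cause remains open, and equivalent ammonium and bicarbonate, added separately, would help distinguish the possibilities.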